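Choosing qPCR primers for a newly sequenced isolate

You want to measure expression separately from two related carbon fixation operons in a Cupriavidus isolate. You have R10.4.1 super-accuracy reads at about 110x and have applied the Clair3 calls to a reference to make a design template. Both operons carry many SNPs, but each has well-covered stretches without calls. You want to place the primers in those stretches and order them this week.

Establish each operon's sequence from its own reads before ordering. Your template keeps the reference base wherever Clair3 was silent. In long, similar copies with many variants, reads can align to the wrong copy and dilute a real allele until it goes uncalled. Depth may stay normal, and adjacent SNPs may be called correctly. A hidden mismatch near a primer's 3′ end could then weaken amplification or favour the other operon, which you would misread as an expression difference.

1. Define the shared region. Align the reference against itself with `nucmer --maxmatch --nosimplify`, run `show-coords -rTH -I 60`, remove self-matches and merge the intervals.
2. Tally differences per 100 bp, including uncalled ones visible in the reads. Treat shared regions that exceed the genomic background as suspect.
3. Examine base counts along both operons. Mixtures well above single-copy noise point to misplaced reads, particularly if one base belongs to the partner operon.
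4. Run Medaka with the model for your basecaller and note any additional variants. Evidence that it does better here is limited, so test its calls in the next step. Most other callers can fail as Clair3 does, making their agreement of little value.
5. Make the decisive check. Collect reads extending well into unique sequence, preferably at both ends, count them, and build one consensus per operon. A de novo assembly spanning each operon also serves. Confirm that the mixtures clear. If they remain, investigate additional copies or a mixed culture.
6. Design against these consensuses, putting primer 3′ ends on confirmed differences between the operons. Label any stretch lacking copy-specific support as unresolved, and keep primers out of it.

Most repeats are called correctly, so reserve this work for the suspect loci on which your assay depends.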